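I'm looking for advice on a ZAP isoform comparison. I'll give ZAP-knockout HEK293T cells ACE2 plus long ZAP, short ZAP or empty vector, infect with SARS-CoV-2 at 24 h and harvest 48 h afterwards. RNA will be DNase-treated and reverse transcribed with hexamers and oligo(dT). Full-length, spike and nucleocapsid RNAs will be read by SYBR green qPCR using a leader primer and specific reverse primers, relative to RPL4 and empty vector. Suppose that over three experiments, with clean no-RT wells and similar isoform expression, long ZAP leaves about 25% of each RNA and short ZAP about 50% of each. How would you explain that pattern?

Both isoforms restrict SARS-CoV-2 RNA accumulation, and long ZAP is the stronger, giving about a fourfold reduction against twofold for short ZAP at similar expression.

They share the N-terminal zinc fingers that bind CpG-containing RNA and promote its decay or translational repression, which explains why both work. Long ZAP also has a PARP-like domain and a prenylated C terminus that directs it to intracellular membranes. That plausibly gives it better access to viral RNA near the sites of replication, although your experiment does not test this mechanism.

The equal fall in all three RNAs is what I'd expect from an overall reduction in replication. Spike and nucleocapsid messages are made from genomic templates, and 48 hours allows several rounds of infection, so fewer genomes means fewer of each message. The pattern gives no sign of selectivity for one transcript, and it does not require ZAP to attack each directly.

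Unequal primer efficiency could matter if you were comparing absolute amounts of different RNAs, but each amplicon is compared with itself in the empty-vector cells. Your effects correspond to only about two cycles and one cycle. If amplification were 1.8-fold per cycle instead of twofold, the true values would be roughly 31% and 56%, with the same ranking. The three assays also agree, so there is no difference between RNAs for primer bias to explain. I would report long ZAP as about twice as effective under these conditions.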